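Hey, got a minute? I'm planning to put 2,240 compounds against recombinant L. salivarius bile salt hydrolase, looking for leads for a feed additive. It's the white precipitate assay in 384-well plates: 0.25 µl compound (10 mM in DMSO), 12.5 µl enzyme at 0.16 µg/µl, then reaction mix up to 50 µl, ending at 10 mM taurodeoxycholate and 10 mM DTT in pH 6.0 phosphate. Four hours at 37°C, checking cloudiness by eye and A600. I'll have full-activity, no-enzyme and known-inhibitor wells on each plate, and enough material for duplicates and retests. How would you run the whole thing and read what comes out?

Each well contains 50 µM compound, 0.5% DMSO and 2 µg enzyme, roughly 1 µM, so inhibitor is in ample excess. Hydrolysis of the 500 nmol of taurodeoxycholate releases deoxycholic acid, which is poorly soluble at pH 6 and supplies the cloudiness.

The first concern is saturation. At an illustrative 1 µmol/min/mg, the substrate lasts about four hours, but at ten times that rate it lasts about 25 minutes, and partial inhibitors would catch up. Intermediate readings solve this, and strong inhibitors should still stand out. Compound colour or precipitation is a smaller concern, since 50 µM material rarely rivals millimolar product, and a starting read exposes it. DTT, in 200-fold excess over compound, will suppress some thiol-reactive inhibitors, an acceptable loss that keeps the catalytic cysteine active.

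The screen should work as planned. Seven plates hold 320 compounds each, leaving 64 wells for DMSO-matched controls, and duplicates need about 11 mg enzyme plus dead volume. Run a pilot time course, lowering the enzyme if cloudiness plateaus very early, and aim for Z′ above 0.5. Preincubate compound and enzyme for a consistent 10 to 15 minutes, add mix, seal, and read immediately and every 30 minutes for four hours. Scale baseline-subtracted A600 between the full-activity and no-enzyme wells while the controls are still rising. Clear or clearly delayed wells in both duplicates are candidate inhibitors. Retest them in dose response, and confirm reduced taurine release by ninhydrin or LC-MS to exclude mere interference with precipitation. Then test glycine conjugates and live cultures, ranking leads by potency, safety, feed stability and cost.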